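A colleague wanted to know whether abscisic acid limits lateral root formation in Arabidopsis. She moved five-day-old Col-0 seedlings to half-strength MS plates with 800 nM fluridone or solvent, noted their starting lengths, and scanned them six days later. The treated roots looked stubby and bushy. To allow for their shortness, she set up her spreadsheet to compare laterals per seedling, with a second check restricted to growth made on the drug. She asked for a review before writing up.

Both of her safeguards could hide a real induction. Fluridone causes more laterals to emerge along the root that a seedling brings to the plate, while the root it grows there bears far fewer. Her first comparison adds these changes together, and her second sees only the decline. She could wrongly conclude that the bushiness was all due to shortness.

The scans are still useful. She should trace each recorded starting length down from the root–shoot junction, place an approximate boundary there, and tabulate laterals and length for both stretches against the corresponding control stretches. If the upper stretch carries more laterals, no length correction can explain them away.

Her endpoint is also late enough to mix an early auxin rise, the apparent trigger, with the carotenoid deficiency that follows. In the repeat, she should ink the tip positions at transfer and make the main comparison around day three or four, scanning daily to confirm that window. Any claim about abscisic acid should await an add-back, fluridone treatment of its mutants, and first-day auxin measurements on roots alone.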